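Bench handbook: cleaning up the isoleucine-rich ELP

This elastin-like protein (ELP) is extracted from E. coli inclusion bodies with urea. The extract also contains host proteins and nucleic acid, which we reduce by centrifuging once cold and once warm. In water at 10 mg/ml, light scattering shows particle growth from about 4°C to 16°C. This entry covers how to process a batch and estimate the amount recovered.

1. Precipitate with the lowest effective ammonium sulfate concentration, trying 0.4 M, and drain well. This removes urea, which at 4 M can prevent the transition even at 50°C.
2. Resuspend in 7.5 ml of cold water per gram of pellet. Do not restore urea to improve solubility, because aggregation is only starting and most ELP remains recoverable.
3. **Spin for just 2 minutes at 4°C and 17,000 g, and keep the supernatant.** Even clear samples can contain aggregates. Expect to lose up to about a fifth, whereas a customary half-hour spin costs about a third.
4. Before committing a first batch, spin aliquots for 2–30 minutes and check their temperatures, since those allowances derive from one construct. Measure both fractions by gel densitometry, correcting for volume and dilution. Loss equals pellet ELP divided by total ELP, and recovered mass equals input × (1 − loss). Lengthen step 3 only if contaminants require it.
5. Leave the supernatant at room temperature for 30 minutes to aggregate the ELP, then spin for 20 minutes at 25°C.
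6. Redissolve the pellet cold, and confirm cleanup by gel and A260/A280.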